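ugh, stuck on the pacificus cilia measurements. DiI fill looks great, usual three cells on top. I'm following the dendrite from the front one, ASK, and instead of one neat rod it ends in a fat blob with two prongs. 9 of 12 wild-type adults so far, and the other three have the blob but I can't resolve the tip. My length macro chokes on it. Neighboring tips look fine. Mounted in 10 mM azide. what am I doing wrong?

Probably just the name: that front cell is most likely ADF, which in pacificus normally has two cilia on a bulbous base. Front to back, the trio is ASK, ADL, ASI in C. elegans, but probably ADF, ASK, ADL in pacificus, where ADF takes up DiI and ASI doesn't. Your other three animals could simply have the prongs tightly bundled or lined up along z. For ASK, follow the middle cell, which should give you one neat rod.

These names are provisional, so check by co-staining with DiO. Of the trio, it should fill only the back cell, ADL, whose axon enters the nerve ring laterally and branches. Count forward from there, and relabel any earlier measurements of all three cells.

The next possibility is two single tips lying too close to separate. It's also easy to cross onto another dendrite in the bundle. Take unsaturated stacks from soma to nose in a few animals, using your best oil objective and 0.2 µm steps, and trace through the slices rather than a projection. Expose the tip separately, since saturated DiI turns a small swelling into a fat blob. One dendrite carrying both prongs means a forked or double ending, while two dendrites mean overlap. If the bundle won't separate, a weaker fill may help, with a reporter as the fallback: Ppa-odr-7 labels ADF and the more ventral AWC, while Ppa-odr-3 labels ASK and the putative AWA.

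Azide swelling comes last, because it should affect the neighbors too and wouldn't readily make two consistent prongs. To check, mount a few without it on 10% agarose with 0.1 µm polystyrene beads and image immediately. If the blob disappears, switch mounts.

The macro probably expects one unbranched line, so it should cope with ASK. If you want ADF too, trace it in 3D with Fiji's SNT. Measure each prong from where it leaves the blob to its tip, and record prong count and blob width separately. DiI doesn't mark the transition zone, so keep that starting point consistent across genotypes. Keep the three unclear animals as "tip unresolved," and hang on to your existing stacks, which may well be measurable as they are.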